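A hasty reader of a brain scan might conclude that a region encodes an option's value because its activity rises with value. But confidence rises too. Omitting confidence from the regression fixes its contribution at zero, and value can collect the credit.

Feeding studies invite a similar mistake. Scoring satiety as waiting time per gram of the last meal presumes that the gut started empty, so delay caused by earlier food is credited to that meal. Both analyses settle something by decree and contaminate what they estimate.

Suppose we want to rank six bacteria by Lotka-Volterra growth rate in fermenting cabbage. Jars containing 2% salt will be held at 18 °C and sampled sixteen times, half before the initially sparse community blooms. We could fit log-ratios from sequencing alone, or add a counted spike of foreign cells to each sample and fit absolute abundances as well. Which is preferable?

The first option decrees an unchanging population size, so the bloom's influence must surface elsewhere. Load is the counterpart of confidence or earlier food, and growth rate, the intercept, probably collects the credit. Unlike the value effect, however, it has no predictable direction of error, and our ranking might simply be shuffled.

What little is known comes from mouse guts. Under large load swings, growth rates can lose all correspondence between fits, while interactions retain much of theirs and perturbation effects nearly all, even though load multiplies interactions alone. Cabbage needs its own check, so add the spike. Compute the variance of totals divided by their mean, and compare ridge fits after subtracting the reference taxon's parameters from the absolute one. At a variance around 1 or higher, do not rank species by log-ratio growth rates.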